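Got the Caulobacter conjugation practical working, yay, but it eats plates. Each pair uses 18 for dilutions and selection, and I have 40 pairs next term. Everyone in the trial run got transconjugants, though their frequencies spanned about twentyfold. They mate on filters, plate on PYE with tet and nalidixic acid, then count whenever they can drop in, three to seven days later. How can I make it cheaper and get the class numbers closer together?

Switch to spot plating for the titers and fix the counting time. That should take you from 18 plates to about five per pair, or 200 instead of 720 for the class.

Have each pair make tenfold dilutions in a 96-well plate and spot 10 µl in triplicate. Use one PYE nalidixic acid plate for total recipients, two tet plus nalidixic acid plates for spreading 100 µl at the dilutions that worked in your trial, one selective plate split between donor-only and recipient-only controls, and one plain plate for the mating. Dry the plates well so spots don't merge, and count spots with roughly 5 to 30 colonies.

The three to seven day window is my first suspect for the spread. Slow transconjugants keep appearing, and background can creep in as tetracycline decays, so late counters get higher numbers. Incubate everything in the dark at 30°C, then have someone move all plates to the fridge on day three, or photograph them. Students can still drop in whenever they like. If your trial records include counting day, plot frequency against it to see how much this explains.

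The remaining variation probably comes from cultures, filter recovery and pipetting. Supply one batch each of washed donor and recipient at set densities, fix the mating time, and have everyone vortex the filter in 1 ml for the same time and change tips between dilutions. Everyone should report transconjugants per recovered recipient, which largely cancels recovery losses.

Run it once yourself, counting the same plates on days three, five and seven. Check that the controls stay clean and that late colonies restreak on selection. If they do, move the cutoff a day later. A few-fold spread is a realistic target.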